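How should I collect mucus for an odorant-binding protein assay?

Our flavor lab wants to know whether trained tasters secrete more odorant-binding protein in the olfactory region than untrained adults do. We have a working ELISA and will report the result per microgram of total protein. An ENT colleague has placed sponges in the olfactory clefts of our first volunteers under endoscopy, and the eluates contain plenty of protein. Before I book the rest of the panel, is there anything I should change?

Best answer: Pilot a small head-down saline lavage before committing to sponges. Neither accurate placement nor plentiful protein shows that your fluid came from olfactory mucosa. That tissue lies in patches deep in a narrow cleft, so a sponge probably absorbs mostly respiratory mucus, whereas saline can pool farther in. Lavage is much more dilute, but for the Bowman's gland marker lipocalin 15 (LCN15), expect roughly ten times more per unit protein.

1. Ask the volunteer to kneel face down, with their forehead on the floor.
2. Instill 1 mL of saline at 37°C into one nostril.
3. Have them hold the position for one minute.
4. Ask them to stand, and catch the drainage in a tube.
5. Freeze it immediately in liquid nitrogen and store it at −80°C.
6. Collect a respiratory reference by leaving a sponge in the nostril for ten minutes.
7. Assay total protein, LCN15 and your target. For LCN15, start near 2.5 µg/mL total protein for ELISA, or 2 µg per western lane, and adjust with a dilution series.
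8. Divide each analyte concentration by total protein concentration to cancel the saline dilution.
9. Calculate enrichment as the sample's LCN15-to-protein ratio divided by the reference's ratio.

A good lavage should be enriched by tens of times. If yours is not, check posture first. Don't assume that an upright rinse or a larger volume will do the same job. Match your groups for age too, because normalized LCN15 tends to be lower in older people even when smell is normal.

The evidence is thin and covers only LCN15, and the anatomical explanation is untested. For your protein, try lavage and a cleft sponge in opposite nostrils, then choose by enrichment. Keep sponges available if you need undiluted mucus or someone cannot hold the position.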